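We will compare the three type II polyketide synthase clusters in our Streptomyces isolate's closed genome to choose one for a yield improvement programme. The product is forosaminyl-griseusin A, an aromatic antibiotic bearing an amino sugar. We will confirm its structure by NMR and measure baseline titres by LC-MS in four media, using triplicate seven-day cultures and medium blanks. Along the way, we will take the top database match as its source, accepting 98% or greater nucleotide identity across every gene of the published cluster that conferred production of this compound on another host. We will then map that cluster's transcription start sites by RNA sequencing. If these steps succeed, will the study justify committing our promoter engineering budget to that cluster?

The budget depends on whether a database match identifies the true source of the compound. Could it mislead here? Type II polyketide synthases resemble one another, and similar core enzymes can yield different products after tailoring. But this criterion demands at least 98% nucleotide identity across every gene of a cluster that already conferred production of this very molecule on another host. With NMR confirming the isolate's product, both the genes and the chemistry are tied to a demonstrated function.

Could one of the other two clusters be doing the work instead? Pathways in one cell share malonyl-CoA and sometimes exchange enzymes or sugars. For the assignment to be wrong, however, the nearly identical cluster would have to be idle while a less similar one built the same scaffold with the same unusual amino sugar. That is far-fetched, and a closed genome would expose any second copy.

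Might the strain change during the work? Streptomyces chromosomes can lose large stretches of their arms on repeated passage. Yet cultures that had lost the cluster would give neither product nor transcripts, so successful LC-MS and start-site mapping would show that it remains present and active. Similarly, a reactive quinone may partly degrade over seven days, but that would lower the measured titre without changing which genes made it, and the blanks exclude the medium as its source.

Would stronger promoters necessarily raise the yield? Precursor supply, export or self-resistance may become limiting as output climbs. That is the ordinary uncertainty of any yield programme, and nothing described suggests an unusual ceiling. Triplicate titres in four media provide a baseline for judging gains, while the start sites show where replacement promoters belong.

Yes, if these steps succeed, I would commit the promoter engineering budget to that cluster as planned. The size of the improvement remains to be discovered, but I would be very confident that the money was aimed at the right genes.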